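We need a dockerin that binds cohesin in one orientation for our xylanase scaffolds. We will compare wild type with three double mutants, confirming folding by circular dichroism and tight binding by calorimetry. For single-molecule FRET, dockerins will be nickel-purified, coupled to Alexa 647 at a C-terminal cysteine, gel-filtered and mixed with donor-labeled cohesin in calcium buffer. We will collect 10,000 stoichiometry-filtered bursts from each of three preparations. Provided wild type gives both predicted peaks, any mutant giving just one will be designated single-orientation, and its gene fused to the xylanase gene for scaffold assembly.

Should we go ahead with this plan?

Each mutant in this screen carries both the substitutions and a dye, and only the substitutions go into the scaffold. If a peak disappears, how would we know that they were sufficient alone? Reversing the dockerin moves its C-terminus relative to cohesin, so the label could hinder one orientation selectively. Suppose the dye and the mutations each disfavored it fivefold, starting from an even split. Labeled wild type would still show a second peak of about 17%, while the labeled mutant's 4% might be lost in a tail. Without dye, that mutant would bind backward one time in six. These figures are only illustrative, but such a protein could pass circular dichroism, calorimetry and every replicate.

I would not approve the designation rule as written. Keep the screen, then test promising mutants without dyes by single-molecule force spectroscopy, first confirming with unlabeled wild type that the two orientations can be told apart mechanically. Fuse a gene to xylanase only when its unlabeled product shows acceptably little reverse binding.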